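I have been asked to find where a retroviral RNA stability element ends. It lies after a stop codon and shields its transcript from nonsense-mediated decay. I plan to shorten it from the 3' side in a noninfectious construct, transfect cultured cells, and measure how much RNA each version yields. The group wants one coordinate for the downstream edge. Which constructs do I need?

My instinct is to quit once a few truncations in a row give low RNA. But one 400-nt retroviral element, at its native site in chicken cells, loses activity with about 40 to 120 nt gone and regains it when the entire flanking hairpin goes. Quitting early there puts the edge some 150 nt too far out. Mine may behave differently, but the series should be able to tell me.

So I need a predicted fold first. Beyond the inactive truncations I will add two or three cuts, one deleting all of the adjacent structure, and run replicates alongside full-length and no-element controls.

If RNA recovers, everything that cut removed is dispensable at this site. If it stays low, my last active construct is the working edge, and I will try a scrambled replacement of equal length before calling the sequence required. Anyone relocating the element should take its flanks too, since a core can fail elsewhere.

I will order the deep cuts with the first batch and report the endpoint of the shortest construct that protects.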